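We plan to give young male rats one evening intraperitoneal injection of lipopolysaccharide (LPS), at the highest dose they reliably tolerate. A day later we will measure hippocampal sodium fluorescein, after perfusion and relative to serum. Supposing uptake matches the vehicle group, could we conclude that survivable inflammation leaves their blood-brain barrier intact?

You would be letting one exposure speak for every schedule. A treatment delivered all at once can reach its safety limit before producing an effect that another schedule would reveal. Your ceiling is what a rat tolerates in one injection, so a flat result could make the barrier look sturdier than it is.

In C57BL/6 mice, one evening dose can give barely any leak at 3 mg/kg, yet cause deaths at 5 mg/kg. Giving 2 mg/kg intraperitoneally an hour after lights-off on two successive days can produce consistent leak with almost no deaths. Nobody knows why, laboratories' results are mixed, and rats may differ.

Limit your claim to that injection. Before going further, pilot two lower doses, chosen for your rats and given on consecutive evenings. Check survival, and compare uptake with matched vehicle controls 24 hours after the second.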